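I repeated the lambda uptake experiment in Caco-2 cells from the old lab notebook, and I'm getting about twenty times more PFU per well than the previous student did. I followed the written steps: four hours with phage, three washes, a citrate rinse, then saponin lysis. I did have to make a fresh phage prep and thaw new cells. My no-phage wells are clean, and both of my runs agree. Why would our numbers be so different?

My best bet is that more extracellular phage is surviving your washes, with the new cells a close second. Clean blanks and matching runs don't exclude either.

- Fresh preps can contain aggregates and debris that stick to cells and shield phage from acid. Filter yours at 0.45 µm and check the citrate's pH, usually about 3. Then retiter and match the student's PFU per well, since equal volumes could mean very different doses.
- Caco-2 uptake varies with differentiation, and young or patchy cultures can behave quite differently from mature monolayers. Match the seeding density, days after confluence and approximate passage.
- You may simply recover phage better. Lambda needs magnesium, so compare diluents and plating cultures. Use SM buffer and a host grown with 0.2% maltose and 10 mM magnesium sulfate.

The quickest test is to run wells at 4°C and 37°C in parallel, titering the input, a final neutral wash and the lysate. Cold blocks endocytosis, so similar lysate counts point to surface carryover. If the cold wells give under about a tenth as much, your signal is probably real uptake.

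Check the notebook's arithmetic too, because PFU per 50 µl plated versus per 1 ml lysate is exactly twentyfold. If the gap persists and your controls pass, use your own baseline, reported as percent of input.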